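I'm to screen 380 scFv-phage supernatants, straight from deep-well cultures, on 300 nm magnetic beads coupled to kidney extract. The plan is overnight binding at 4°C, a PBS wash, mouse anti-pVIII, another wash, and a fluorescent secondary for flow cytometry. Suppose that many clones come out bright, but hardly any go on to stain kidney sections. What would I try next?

I'd be holding samples of unknown concentration to one standard. Wherever a little of the input sticks indiscriminately, and the label marks whatever has stuck, abundance can pass for recognition. Here the input is phage, and anti-pVIII sees the coat whatever scFv it carries. My bright clones might simply be my best producers, and I'd be wasting sections on them.

My instinct would be to clean the beads up further, but PBS washes on both sides of the primary still leave high background at 10^10 phage/mL. What can flatten it is leaving the free phage in during staining. They probably take up spare antibody that would otherwise label the stuck ones. That explanation is untested, but enough signal survives to find binders.

So I'd first run phage lacking scFv from 10^8 to 10^10/mL, with and without the early wash, alongside a known binder to watch for dimming. For the unwashed set, I'd add anti-pVIII at 1 µg/mL directly to the overnight mixture, shake for an hour at room temperature, and only then spin and wash once in PBS. If that background is flatter and steadier, I'll rescreen that way.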